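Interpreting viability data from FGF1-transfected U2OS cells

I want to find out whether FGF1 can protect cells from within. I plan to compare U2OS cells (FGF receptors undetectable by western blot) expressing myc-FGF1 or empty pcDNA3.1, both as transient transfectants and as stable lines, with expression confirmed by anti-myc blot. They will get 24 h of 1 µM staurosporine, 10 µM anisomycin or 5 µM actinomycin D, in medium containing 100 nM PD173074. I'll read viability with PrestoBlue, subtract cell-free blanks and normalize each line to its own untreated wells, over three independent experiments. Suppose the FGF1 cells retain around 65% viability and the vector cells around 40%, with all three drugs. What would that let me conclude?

Let's put the outside route on the board first: dying cells release FGF1, which might signal to their neighbours. Roughly 10,000 cells with a million copies each, all released into 100 µL, give about 0.2 nM. That could activate receptors, so we need the block to hold.

Against it we have 100 nM PD173074, several times or more the concentration that half-inhibits FGFR1 in cells. That is 10 pmol per well, against well under a femtomole of receptor if we allow a few thousand per cell. It won't be used up, it should last a day, and extra FGF1 can't outcompete it because it binds the kinase's ATP site. FGFR4 is less well covered, but receptors are already undetectable. We'd need a trace of signalling from scarce receptors to deliver 25 points of protection, which is unlikely.

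Could we be seeing a quirk of the lines? Normalizing to untreated wells handles seeding differences, and agreement between transient and stable cells argues against clonal selection. Growth rate could shift the ratios, but turning 40% into 65% needs about 0.7 fewer doublings in the untreated FGF1 wells within a day. That would be nearly growth arrest, and obvious in the raw readings.

So, with the effect in both formats, we can conclude that expressed FGF1 helps preserve viability against three different insults, most likely from inside the cell and independently of FGFR kinase activity. PrestoBlue measures metabolic capacity, so we'd add a caspase or annexin V readout before calling the protection specifically anti-apoptotic.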